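Dear student,

A jar of soil given sugar can release less carbon dioxide from its own organic matter while producing more ammonium. Possibly the microbes burn the sugar but keep dismantling organic matter for nitrogen, so the gas understates decomposition. Any treatment that alters how a signal is generated can misrepresent the process behind it. Now to your plan.

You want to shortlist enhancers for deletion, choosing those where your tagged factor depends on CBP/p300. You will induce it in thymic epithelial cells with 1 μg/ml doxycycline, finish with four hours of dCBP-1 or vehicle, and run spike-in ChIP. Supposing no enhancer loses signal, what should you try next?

Your treatment, too, can touch the source of the signal. As sugar may change what microbes exhale, the degrader may change how much factor the cells make. Extra factor could keep dependent enhancers looking full, and you would discard good candidates.

Unlike the soil worker, you can remove the disturbance. Short CBP/p300 degradation can boost a doxycycline-inducible transgene, though this rests on one line and masking remains an inference. Spike-ins leave that boost uncorrected. Quantify nuclear factor by immunoblot in both arms on your ChIP schedule. If it has risen, titrate doxycycline down in the degrader arm until levels match, then repeat the ChIP and draw up your shortlist from that.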